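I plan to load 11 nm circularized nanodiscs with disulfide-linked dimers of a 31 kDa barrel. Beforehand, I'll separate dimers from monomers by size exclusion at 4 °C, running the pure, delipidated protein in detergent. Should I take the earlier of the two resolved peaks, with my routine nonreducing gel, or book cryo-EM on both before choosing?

You would be identifying particles by when they leave a column, which misleads when unlike things travel alike. In gas chromatography of engineered leaves, for instance, a native compound can pass for the drug precursor taxadiene.

The corresponding nanodisc problem probably requires a fixed belt with lipid inside it. A second barrel replaces lipid, so two-copy discs can trail one-copy discs and even run with one-copy discs from a smaller scaffold.

Your separation comes before either belt or lipid is added. A detergent coat grows with the protein it surrounds, so the dimer makes the larger particle. Take the earlier peak, run your usual gel, and proceed to assembly.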